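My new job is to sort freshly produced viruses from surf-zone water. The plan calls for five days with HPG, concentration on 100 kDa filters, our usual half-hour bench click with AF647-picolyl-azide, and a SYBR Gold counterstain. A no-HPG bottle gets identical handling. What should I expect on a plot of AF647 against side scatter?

Each event will be a single particle with very few dye molecules on it. When signal is about the size of the noise, positive and negative populations merge. So although I might get two clouds, I shouldn't be surprised by a mere shoulder on the control. That would understate production, and gating it would lose the dimmer new viruses.

For a better chance of a distinct population, I should click for six hours without oxygen, using only 0.1 µM dye. Brightness can rise and background can fall, the latter for reasons still unknown. That means argon-bubbled reagents, 0.5 mM CuSO₄, 2.5 mM THPTA, and ascorbate and aminoguanidine at 25 mM apiece, in a closed, dark tube. I'll run half-hour portions alongside, each time with its own no-HPG control, but plan on sorting the six-hour material.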